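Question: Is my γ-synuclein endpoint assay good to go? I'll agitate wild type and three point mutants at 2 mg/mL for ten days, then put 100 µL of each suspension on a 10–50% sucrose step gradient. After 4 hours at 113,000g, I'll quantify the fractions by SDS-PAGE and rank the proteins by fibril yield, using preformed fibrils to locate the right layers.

Best answer: You're identifying part of a mixture by its matching a standard's position. That shows where the standard goes, but anything else arriving there gets added to its total. People selecting self-cleaving DNA face this when intact strands fold up in salt, run alongside the cut product and pass for catalysts.

Your possible impostors are dense oligomers, which can sink into 50% sucrose just as fibrils do. The evidence comes mainly from one variant, and close relatives differ, so yields could be inflated unevenly and your ranking scrambled.

Fortunately, those oligomers stay in the supernatant after 100,000g for 30 minutes in sucrose-free reaction buffer. Give all four samples that spin first. With s as supernatant concentration over unspun concentration, rank them by fibril percentage, 100 × (1 − s). Then load the supernatants straight onto your gradients, adding a fresh monomer control. If m is the share recovered in the monomer zone, report 100 × s × m as monomer and 100 × s × (1 − m) as oligomer.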